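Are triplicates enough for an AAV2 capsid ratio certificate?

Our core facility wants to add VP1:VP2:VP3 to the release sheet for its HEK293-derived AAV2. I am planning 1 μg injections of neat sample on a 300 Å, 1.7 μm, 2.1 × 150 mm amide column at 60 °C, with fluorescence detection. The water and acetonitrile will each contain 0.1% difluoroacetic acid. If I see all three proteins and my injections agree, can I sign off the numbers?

No, because you can pass both checks with a VP1:VP2 ratio that is about half what a well-resolved run gives. At 60 °C those peaks overlap, and integration hands VP2 some of VP1's signal on every injection. Your certificate could even list their abundances in the wrong order.

The change that matters is lowering the column to 25 °C, which brings the valley between them almost to baseline.

One gradient that works at 0.1 mL/min starts with 85% acetonitrile for 3.5 minutes. Go to 64.5% in 0.1 minute, stay there for 7.1 minutes, then descend to 58.5% over 21.3 minutes. Set excitation to 280 nm and emission to 348 nm.

VP3 comes off first, followed by a minor peak, VP1 and finally VP2. Report each as apparent copies, calculated as 60 times its share of those four areas. If you have intact mass spectrometry available, use it to confirm which of VP1 and VP2 is more abundant.

Write 25 °C into the procedure before you certify any lots.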